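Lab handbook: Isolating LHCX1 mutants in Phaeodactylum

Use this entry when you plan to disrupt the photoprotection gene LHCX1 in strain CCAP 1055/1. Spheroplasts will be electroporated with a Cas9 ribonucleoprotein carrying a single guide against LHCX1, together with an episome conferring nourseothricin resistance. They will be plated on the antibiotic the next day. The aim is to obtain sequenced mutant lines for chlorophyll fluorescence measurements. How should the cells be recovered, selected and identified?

1. Recover the cells in 10 ml of L1 for 16 to 24 hours without antibiotic. This gives them time to repair and express the marker.
2. Pour ordinary half-salt L1 agar with 100 µg/ml nourseothricin. An adenine supplement is needed when fresh APT knockouts are selected on 2-fluoroadenine, where omitting it loses nearly all the colonies. This procedure leaves APT intact and selects with an antibiotic, so leave adenine out. The 5 µg/ml used for that other purpose would inhibit these cells.
3. Spread the culture over several plates, so that colonies are far enough apart to pick.
4. Incubate at 18 °C with 16 hours of light daily. Colonies need about two weeks to appear.
5. Amplify and sequence the LHCX1 target in individual colonies. Resistance shows that a cell received the episome, while sequencing shows whether it was edited.
6. Restreak candidates to separate any mixed genotypes, and take lines with both alleles disrupted forward for fluorescence measurements.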